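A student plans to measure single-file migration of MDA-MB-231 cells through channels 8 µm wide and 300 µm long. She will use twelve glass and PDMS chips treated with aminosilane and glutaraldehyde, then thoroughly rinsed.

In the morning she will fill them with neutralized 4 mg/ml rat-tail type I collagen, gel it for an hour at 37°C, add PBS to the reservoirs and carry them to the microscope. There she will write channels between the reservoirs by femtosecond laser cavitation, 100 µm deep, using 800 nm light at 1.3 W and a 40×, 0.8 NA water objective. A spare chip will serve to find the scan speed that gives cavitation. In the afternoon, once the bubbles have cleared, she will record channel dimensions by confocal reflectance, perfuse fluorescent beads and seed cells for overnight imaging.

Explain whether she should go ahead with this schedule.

A cavitation bubble makes a channel largely by pushing collagen fibrils aside and packing them into a wall. The width left behind therefore depends on the gel as well as the laser, since the network must yield and then hold its shape after the bubble dissolves. For single-file migration, a few micrometres matter. A channel that widens to 15 µm may let cells pass each other, while one that partly closes makes them squeeze or digest their way through.

Several possible worries are already covered. Aminosilane and glutaraldehyde anchor the collagen against detachment, and thorough rinsing removes the free aldehyde that could harm cells. A depth of 100 µm is modest for 800 nm light and a water objective. Beads will expose blockages, and the cells arrive too late to suffer laser damage.

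Now consider the gel's history. After an hour at 37°C it looks set, but its fibrils can continue to consolidate for hours, and newly assembled collagen can partly loosen on cooling. She will choose her scan speed on the spare while it is youngest and warmest. Mounting, focusing and writing twelve chips then takes time, so the last will be considerably older and probably at room temperature. The same settings could give widths that drift with writing order, and the youngest gels may not hold an open channel at all.

Would the spare warn her? As planned, it only shows that bubbles form, which can happen even in a gel too weak to keep their shape. The afternoon reflectance images would reveal the problem, but only after all twelve chips had been written. I cannot say that fresh gels will fail, but I am fairly confident that an overnight wait will make them more consistent, because a few hours matter much less to a day-old gel.

She should therefore change the schedule by casting the collagen the day before and keeping the chips humidified at 37°C with PBS in the reservoirs, taking each out when its turn comes. Before writing the twelve, she should let the spare's bubbles clear and confirm that her chosen speed leaves an open channel about 8 µm wide.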